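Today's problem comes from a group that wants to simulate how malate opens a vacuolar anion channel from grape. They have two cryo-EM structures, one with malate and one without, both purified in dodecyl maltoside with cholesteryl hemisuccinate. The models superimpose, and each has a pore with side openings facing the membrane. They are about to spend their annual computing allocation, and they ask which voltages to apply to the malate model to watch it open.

The usual move is to strip away the detergent, embed the model and apply a field. But that assumes you have a malate-activated structure, and you may not. Cholesteryl hemisuccinate, or CHS, can park its sterol in a side opening and put its succinate on the arginines meant for malate, apparently holding the channel in lipid-plugged states. Extra malate is no guarantee, because CHS concentrates in the micelle.

So before computing, look for sterol head groups at those arginines. Then, above all, repurify with no CHS from solubilization onward, change nothing else, and image with and without malate. Classify both datasets equally on the pore and side openings, with symmetry off. Compare lipids and side chains, since backbones may barely move.

If an unplugged, malate-bound class emerges, simulate that one under voltage, remembering that it may need further rearrangement to conduct. This concern rests on a single channel, so let the new samples decide. If removing CHS changes nothing, then bilayers and voltage deserve the allocation.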